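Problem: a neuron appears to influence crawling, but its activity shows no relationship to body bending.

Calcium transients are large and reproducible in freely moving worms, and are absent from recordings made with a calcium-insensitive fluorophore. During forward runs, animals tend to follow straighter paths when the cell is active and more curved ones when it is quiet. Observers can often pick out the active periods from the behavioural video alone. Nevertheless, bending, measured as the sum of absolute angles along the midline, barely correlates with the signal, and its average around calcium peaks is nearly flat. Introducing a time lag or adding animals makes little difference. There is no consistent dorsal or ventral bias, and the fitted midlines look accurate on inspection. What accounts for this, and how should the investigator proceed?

The neuron probably relates to the kind of bending. Summed absolute angles mix regular undulation with turning, and one tends to rise as the other falls, leaving the total almost unchanged.

To check, run principal component analysis on signed angles from pooled wild-type postures, including turns. Reconstruct each posture from the first two components (eigenworms) to get undulation, which should show travelling waves. The remainder is turning. Sum absolute angles within each mode and average around calcium peaks, during forward runs only. Expect undulation to rise and turning to fall, even if overall correlations are weak.

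Check the head separately, and compare turning with absolute centroid path curvature, smoothed over a cycle. If both modes are flat, look for a small steering bias: sum the signed angles, average over each full undulation, and only then take the magnitude. Test significance against time-shifted traces, with animals as replicates.

If the relationship holds, optogenetic activation and silencing during runs can show whether the cell causes straightening or merely reports it.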